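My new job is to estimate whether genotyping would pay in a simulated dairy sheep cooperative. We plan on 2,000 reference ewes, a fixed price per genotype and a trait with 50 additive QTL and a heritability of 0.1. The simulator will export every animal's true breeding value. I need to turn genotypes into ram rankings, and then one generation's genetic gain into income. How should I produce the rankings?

People will ask how I can validate anything with such noisy records, but I can score against the true values.

What catches my eye is that a short list of causes lies behind a long list of inputs. Averaging over the long list with equal prior weights takes almost no advantage of that. Any valuation built on such a model may understate what the data are worth.

For me, GBLUP would be the equal-weight model, and the biggest few QTL the unused opportunity. Gain is proportional to accuracy at a given selection intensity, so I could reject a marginal investment that would actually pay.

I'll cost a tuned random forest alongside it. Forests can beat GBLUP at about 50 QTL despite complete additivity, probably because trees seek out the large loci, and my 2,000 ewes and low heritability are in their favour. I'll tune on one replicate and compare on 20 others, calculating income from the true merit of the selected rams, since forest predictions are too compressed to price directly. I'll also rerun at 100 and 5,000 QTL. The forest should decline while GBLUP stays put, so any extra income must be labelled as depending on few QTL.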